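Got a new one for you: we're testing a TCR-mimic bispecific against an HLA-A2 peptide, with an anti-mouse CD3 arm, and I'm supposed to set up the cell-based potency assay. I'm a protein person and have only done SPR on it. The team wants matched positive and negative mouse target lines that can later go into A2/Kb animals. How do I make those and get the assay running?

I'd transduce MC38, assuming your mice are C57BL/6 background, with lentiviral single-chain trimers (peptide, human β2m and A2/Kb) carrying either your epitope or an irrelevant one. Keep heavy chain Y84 and add H74L, which may help stabilize the peptide. Versions combining mouse β2m with Y84A or a disulfide trap can go unrecognized by a TCR, and possibly by your mimic. Select, sort pools for matched A2 using BB7.2, and freeze early.

Confirm that your bispecific stains only the positive line. If the tether or H74L blocks binding, or you need more realistic antigen density, use ordinary A2/Kb with and without the antigen and recheck presentation. Trimers can flatter potency.

Activate mouse T cells with anti-CD3/CD28 for two days, then expand in IL-2 for three. Add 50,000 to 10,000 targets per well, with bispecific from 0.1 pM to 100 nM. At 24 to 48 hours, save supernatant for IFN-γ, wash off the T cells, and read CellTiter-Glo. Fit EC50s, including no-drug and irrelevant-bispecific controls.

Pilot engraftment before efficacy studies, because either line could be rejected.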